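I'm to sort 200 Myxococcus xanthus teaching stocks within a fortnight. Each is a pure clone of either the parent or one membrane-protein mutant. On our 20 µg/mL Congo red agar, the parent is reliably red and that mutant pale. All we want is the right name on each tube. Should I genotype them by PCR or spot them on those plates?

Mixed cultures would be the obvious concern, but these are pure clones. I do notice that I'd be growing cells in their own stain, and a stain that harms cells can create the difference it displays. Congo red can hold back envelope mutants, making them look poor in exopolysaccharide when they aren't.

That may well be why this mutant is pale. To mislead me, though, it needs me to draw a conclusion about polysaccharide. I'm only telling two known strains apart, and pallor identifies the mutant whatever produces it.

I'll take the plates and save 200 reactions. I'll spot equal inocula on numbered grids beside both reference strains, incubate for five days at 33°C, and label each tube by its match.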